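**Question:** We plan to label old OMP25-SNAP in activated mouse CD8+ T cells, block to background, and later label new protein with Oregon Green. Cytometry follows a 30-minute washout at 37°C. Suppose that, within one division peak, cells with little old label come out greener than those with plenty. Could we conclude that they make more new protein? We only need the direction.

**Best answer:** Leftover old protein taking up green dye is the obvious worry, but blocking to background deals with that.

You are also inferring production from what remains after a wait. Whenever one group removes a product faster, it looks less productive than it is. An active metabolite can even fall inside drug-treated cells, possibly because they export it.

In your cells, mitophagy erases green signal during the warm washout, and does so fastest in those with little old label. That can make rapid turnover pass for low synthesis. To give you a false ranking, however, it would have to push those cells below the others, and you are supposing that they come out on top despite the handicap. The loss could have narrowed that lead, but could not have created it.

So yes, you could. Keep your usual washout, and report that the subset with little old label makes more new reporter.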